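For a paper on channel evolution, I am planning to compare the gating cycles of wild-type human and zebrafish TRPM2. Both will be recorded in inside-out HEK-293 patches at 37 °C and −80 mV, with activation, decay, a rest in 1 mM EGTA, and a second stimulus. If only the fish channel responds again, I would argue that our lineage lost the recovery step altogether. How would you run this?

An EGTA wash still contains about 1 nM free Ca²⁺. Zebrafish TRPM2 recovers fully there, while human TRPM2 stays inactivated, probably because it binds Ca²⁺ too tightly. Your comparison could therefore mistake a blocked step for a lost one.

Keep EGTA for the fish. Inactivate human patches with about 110 µM Ca²⁺ and 32 µM ADP ribose, maintaining 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout. Give each patch one ligand-free, Mg²⁺-free wash of fixed length, using plain 10 mM CDTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, or EGTA. Then pulse with agonists for 1–2 s.

Is CDTA sure to work? No. It can restore part of the current, but an example recording is all the support there is, and the fraction is unknown. The restored channels also appear abnormally quick to inactivate.

If EGTA works, dispense with CDTA. If loaded CDTA works without EGTA working, look beyond calculated Ca²⁺. If only plain CDTA works, propose Ca²⁺ trapping and drop the claim that recovery was lost altogether.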